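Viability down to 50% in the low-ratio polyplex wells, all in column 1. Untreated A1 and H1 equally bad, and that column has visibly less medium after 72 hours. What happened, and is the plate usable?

Almost certainly column 1 evaporated, concentrating the salts and stressing the cells. The untreated wells suffered equally, so you can't blame the polyplexes.

The plate is partly usable. Exclude column 1 and check the other edge wells for volume loss. Keep the interior data if you have healthy untreated controls there, but don't normalise to A1 or H1, which would inflate viability. The low ratio needs repeating, because normalising to damaged controls won't rescue it.

Next time, use the inner 60 wells of a 96-well plate, fill the perimeter with 200 µL of sterile PBS, and spread replicates and controls across columns. Use 150 to 200 µL of medium for 72 hours, top up the incubator's water tray, and keep the plate away from the door and fan.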